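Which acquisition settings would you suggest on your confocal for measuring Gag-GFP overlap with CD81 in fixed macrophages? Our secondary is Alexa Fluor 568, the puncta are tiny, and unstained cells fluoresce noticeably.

I'd start with a 63× or 60× oil objective of about NA 1.4, sequential scanning and 70 nm pixels. These settings should transfer to any standard point scanner:

- Excite GFP at 488 nm and collect 500 to 540 nm. Excite Alexa Fluor 568 at 561 nm and collect 580 to 630 nm. Switch between lines to limit both bleed-through and drift.
- Set the pinhole to 1 Airy unit for red and match the optical section in green.
- Take stacks at 0.15 to 0.2 µm steps, since macrophage CD81 compartments often lie deep inside the cell.
- Use 12 or 16 bits, a dwell time of 1 to 2 µs and two to four line averages.
- Begin around 1% laser power, adjust on your brightest sample to avoid saturation, then keep everything fixed.

For autofluorescence, add a separate scan with 405 nm excitation and roughly 550 to 650 nm collection. Granules bright there and in both measurement channels are suspect, so set an exclusion rule using unstained cells. If they rival your signal, use spectral unmixing with an unstained reference. Moving CD81 to Alexa Fluor 647 usually helps, and dim GFP can be boosted with a labeled nanobody.

Bring unstained, GFP-only, CD81-only and secondary-only samples on #1.5 coverslips, plus an isotype control, with Fc receptors blocked before staining. Image 100 nm multicolor beads too, because a small channel offset can ruin overlap measurements for tiny puncta.

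Analyze individual cells in 3D, since projections create false overlap. I'd report the fraction of Gag puncta that are CD81 positive, or thresholded Manders coefficients, for about 20 cells per condition from each of three donors or experiments. Shifting one channel within the cell mask estimates chance overlap.

Lateral resolution will be around 250 nm, enough to place Gag in a CD81 compartment. To separate closer neighbors, try Airyscan or STED if available.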